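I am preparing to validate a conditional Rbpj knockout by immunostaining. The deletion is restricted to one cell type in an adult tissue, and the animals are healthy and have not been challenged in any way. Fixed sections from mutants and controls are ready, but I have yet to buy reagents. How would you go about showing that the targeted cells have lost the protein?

Buy an antibody that detects total RBPJ, for example D10A4, Cell Signaling's rabbit monoclonal. Save T6709 for questions about Notch activation, which its tissue staining tracks. In quiet tissue such as unstressed adult heart, it shows almost nothing despite the protein being there, concealing any genotype difference. Stain both genotypes together, and accept loss only if target nuclei are positive in controls and untargeted neighbors remain positive in mutants. Reports from other groups are inconsistent, so pilot both clones on your control tissue beside a Notch-activated sample.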